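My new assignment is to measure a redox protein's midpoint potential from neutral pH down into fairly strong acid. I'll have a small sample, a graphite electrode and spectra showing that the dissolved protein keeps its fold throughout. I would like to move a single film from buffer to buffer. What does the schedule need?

First it needs the pH range over which this protein works on this surface, and the spectra can't give me that. AcoP is the example to remember: it is folded in solution at pH 2.8 but nearly silent on graphite at 3.5 or below. There are hints, no more, that its wave stays lost on returning to 4.8. Its partner, cytochrome c4, keeps both waves at 3.5, so I can't predict my protein's behavior.

I'll find a mild buffer that gives a stable wave, visit each target pH, then come back and rescan over time. The harshest acid goes at the end, where it can't spoil later points. Neutral steps get checked too, since waves can be unstable there. A control film will make the same moves without changing pH.

If my film recovers as far as the control, I'll carry on with it. If it keeps lagging, I'll switch to one fresh film per pH, edge downward, and end the curve where stable waves end.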